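A lipid analyst might assume that adding up all labelled products gives the best measure of synthesis. However, in certain mutant cells, palmitate restores labelling in one ether lipid class and leaves another low. The sum understates the recovery, as totals do whenever their components respond differently.

Exercise.

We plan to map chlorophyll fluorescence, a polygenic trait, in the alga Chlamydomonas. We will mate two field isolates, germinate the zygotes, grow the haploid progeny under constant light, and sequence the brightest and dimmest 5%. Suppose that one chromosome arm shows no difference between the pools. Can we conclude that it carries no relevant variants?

Solution. The progeny are one meiosis from their parents, so each marker reports the combined effect of many linked variants. These correspond to the lipid classes, and the marker to their sum. Variants of opposite sign could leave the arm looking empty, so we cannot exclude it. The analyst can simply report each class, whereas we must separate our components by breeding.

In yeast, unselected intercrossing can increase both the number and the resolution of detected loci, probably by relieving this cancellation. Findings are mixed across labs, and the alga needs its own test. Add two rounds of random mating and meiosis in large, unselected populations, then sort early and late generations identically. Hidden loci should emerge as reproducible neighbouring peaks of opposite sign, at the same false discovery rate. Schedule these meioses before any repeat sorting, which mainly amplifies effects already separated.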